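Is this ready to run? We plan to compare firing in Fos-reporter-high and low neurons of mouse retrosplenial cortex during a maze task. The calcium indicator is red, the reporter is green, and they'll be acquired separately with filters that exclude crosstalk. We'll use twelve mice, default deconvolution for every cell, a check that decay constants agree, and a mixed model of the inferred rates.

Best answer: People will ask about reporter light leaking into the activity channel, but your acquisition covers that.

The gap I see is an untested exchange rate between what you record and what you care about. When that differs between groups, it gets reported as a difference in the thing itself. Ecologists run into this with land cover scores, which reflect both vegetation and agreement between maps. A plant living where maps conflict can appear to dislike almost every habitat.

Your inferred rate similarly blends spike number with the response to each spike. If reporter-high neurons respond more faintly, you could miss their extra firing or even call them quieter.

There is a specific reason to check. Fos-induced CA1 pyramidal cells in slices give smaller calcium transients per action potential, so equal inferred rates in that region suggest more firing, or another pattern, in Fos-high cells. Their kinetics are similar, meaning your decay check would miss it. Nobody knows the mechanism, and it may not carry over to your region, reporter or indicator.

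Add a calibration with your own constructs. Patch adjacent high and low cells, evoke counted spikes including bursts, and compare peak and integrated ΔF/F at each count. Then deconvolve those traces at in vivo noise levels. If the defaults are fair, they should recover the same fraction of spikes from both groups.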